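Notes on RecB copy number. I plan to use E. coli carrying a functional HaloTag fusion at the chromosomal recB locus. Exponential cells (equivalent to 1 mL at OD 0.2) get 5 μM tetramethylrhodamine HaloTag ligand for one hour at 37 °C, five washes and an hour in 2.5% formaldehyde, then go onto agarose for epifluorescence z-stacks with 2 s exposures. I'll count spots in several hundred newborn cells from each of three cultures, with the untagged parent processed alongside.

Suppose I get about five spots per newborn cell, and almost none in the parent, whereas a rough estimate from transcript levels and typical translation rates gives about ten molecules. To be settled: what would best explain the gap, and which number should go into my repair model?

Let's start with what could hide half the molecules. If too little dye reached the cytoplasm, we would need labelling to stall near 50% to turn ten into five. The envelope and efflux pumps do limit entry, but this ligand gets into E. coli, and the reaction is fast and irreversible. Ten molecules per cell is roughly 10 nM, against 5 μM outside. Even at a hundredth of the external concentration, the dye would label the tag within seconds to minutes, and we are giving it an hour. A few dark or newly made molecules are plausible, but half is unlikely.

Could we be merging spots? With five to ten molecules in a newborn cell and roughly 250 nm resolution, some will overlap. We might lose roughly 10–20%, well short of twofold. Fixation holds the molecules still for the long exposures, and the nearly blank parent tells us that false spots add little.

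Now let's look at the ten. It multiplies an uncertain, very low transcript level by a typical translation rate that need not apply to recB, so it could easily be off severalfold. It probably also describes an average cell, which holds roughly 1.4 times as much as a newborn. Our five at birth therefore already implies about seven across the population.

The gap is best explained by the roughness of the estimate, probably with slower than typical translation, plus cell age. We should put about five RecB molecules per newborn cell into the model, rising to about ten before division, and use the measured distribution for cell-to-cell variation.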